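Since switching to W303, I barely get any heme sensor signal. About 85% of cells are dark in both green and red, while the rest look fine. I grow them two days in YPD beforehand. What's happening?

Most likely your cells are losing the sensor plasmid during the two days in YPD, where nothing selects for it. Heme binding quenches the green signal but largely spares the red, so cells dark in both channels are missing the sensor. The normal minority shows that it works in W303.

Go back to a fresh transformant and keep selection on throughout. Grow it overnight in synthetic dropout medium, dilute into the same medium, and measure after at least three doublings, at an OD600 of about 0.5 to 1. If your plasmid has a drug marker, include the drug instead. Most W303 strains carry ade2-1, so add adenine to about 100 mg/L to suppress the red pigment, which causes autofluorescence.

To confirm the cause, spread about 200 cells from your usual YPD culture on YPD, then replica plate onto selective medium:

- If only about 15% of colonies grow, it is plasmid loss. Your dark fraction is high for a CEN plasmid unless you dilute repeatedly, so sensor expression may also be giving empty cells a growth advantage.
- If nearly all grow, the dark cells probably have the marker without a working sensor, through a mixed colony, plasmid rearrangement or repair of the chromosomal marker. Repair is possible because W303 has small marker mutations rather than full deletions. Retransform with verified plasmid and screen four to six streaked colonies.
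- If far fewer colonies appear on YPD than you expected, check for dead cells with a viability stain, and use younger cultures.

Even under selection, roughly 5 to 20% dark cells is normal. Gate on red-positive cells using untransformed W303 as your negative control, and avoid gating on green, which would exclude the cells with the most heme.

If the experiment requires YPD, grow selectively first and transfer for just four to six hours, washing before you read. For longer growth, integrate the sensor at a neutral locus such as HO.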